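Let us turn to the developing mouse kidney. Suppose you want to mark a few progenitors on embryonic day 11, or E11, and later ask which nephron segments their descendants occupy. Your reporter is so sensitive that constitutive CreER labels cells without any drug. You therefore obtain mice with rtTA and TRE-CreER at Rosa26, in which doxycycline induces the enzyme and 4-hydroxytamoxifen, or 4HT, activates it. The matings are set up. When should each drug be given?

The usual approach is to supply doxycycline a couple of days before 4HT, and its flaw is assuming that the promoter will still respond. A Tet promoter that sits unused during early development can lose its inducibility. We suspect epigenetic silencing. You can then raise 4HT as much as you like and see almost nothing, because there is hardly any CreER.

So give the drugs separate jobs. Doxycycline, begun at E2–E4, keeps the promoter available. The 4HT, about a week later, sets the time of recombination. Count from the plug, try 1 mg/mL in the water from E3 to E12, and inject 4HT once at E11. Why not start at conception? That permits some recombination without 4HT, blurring your time stamp.

These dates come from the retina and may differ in kidney. First compare an E3 start with an E9 start at equal 4HT, alongside doxycycline-only litters. Then fix the schedule and titrate 4HT. Finally, be careful with labeled patches. An early clone that remained inducible can host several recombination events, so one patch need not mean one marked progenitor.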